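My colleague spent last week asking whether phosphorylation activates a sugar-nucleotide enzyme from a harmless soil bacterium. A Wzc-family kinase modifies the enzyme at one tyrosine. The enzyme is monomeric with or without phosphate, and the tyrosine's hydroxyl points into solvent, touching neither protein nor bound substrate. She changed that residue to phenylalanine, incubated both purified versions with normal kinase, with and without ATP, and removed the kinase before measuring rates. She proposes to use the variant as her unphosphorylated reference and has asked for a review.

The replaced hydroxyl sits on a monomeric substrate and contacts only water. That makes phenylalanine a sensible choice, because losing the hydroxyl should take away the phosphorylation site and little else.

Such substitutions become misleading when a tyrosine also holds an assembly together, as can happen in the tail of a Wzc kinase. There, phosphate and phenylalanine may break the same contact, and the mutant can imitate the modified protein. Her kinase has its normal tail, and her enzyme has no such contact to lose.

She should analyze the experiment as planned. For each version, she should divide the initial rate after incubation with ATP by the rate after incubation without it, using equal enzyme amounts and independent replicates. The routine checks are that wild type gains phosphate, the variant does not, and their unphosphorylated rates are similar. A ratio above one for wild type, with the variant staying near one, supports activation through that tyrosine. A wild-type ratio below one supports inhibition. I see no need for additional constructs.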